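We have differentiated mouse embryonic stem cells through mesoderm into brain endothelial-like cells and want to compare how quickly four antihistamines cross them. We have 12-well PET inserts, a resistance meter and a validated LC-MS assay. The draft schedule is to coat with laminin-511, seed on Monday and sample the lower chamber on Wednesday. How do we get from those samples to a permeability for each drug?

Drug reaches the receiver through cells and between them, so monolayer permeability is roughly Pe = Pcell + Pleak. When Pleak dominates, different drugs look alike, and no blank correction separates them.

Leak falls as junctions tighten. Many human stem-cell models peak within two days, but these mouse cells need about a week, so Wednesday's samples risk measuring mostly gaps. Coating also limits tightness: expect laminin-511 to give under half the resistance of collagen IV/fibronectin.

Therefore, coat with 80 µg/mL collagen IV and 20 µg/mL fibronectin, seed 1 × 10⁶ cells/cm² and change the medium daily, maintaining 10 µM retinoic acid. Follow transendothelial electrical resistance, (resistance − blank) × area. Book day 7 or 8, letting your plateau decide within days 5–10. Use inserts reaching 300 Ω·cm², and verify this antibody-based threshold with a small non-transported control.

Then divide the receiver accumulation rate by area and donor concentration to obtain Papp. Remove the filter's contribution with 1/Pe = 1/Papp − 1/Pblank. This timing rests on one cell line, so trust your own curve.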